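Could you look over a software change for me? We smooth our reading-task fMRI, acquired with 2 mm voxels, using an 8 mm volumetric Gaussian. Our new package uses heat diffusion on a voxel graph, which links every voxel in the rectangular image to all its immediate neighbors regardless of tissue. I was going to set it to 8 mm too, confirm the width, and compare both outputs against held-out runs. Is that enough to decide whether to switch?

Yes, go ahead at equal width. That comparison becomes misleading when a graph is cut at cortical surfaces or a kernel is masked, because fewer voxels then get averaged for the same spread. Your graph keeps every link throughout the image. Diffusion on such a grid closely approximates a volumetric Gaussian at a width of four voxels, so the two should suppress noise similarly. Smooth a single-voxel impulse to confirm 8 mm along each axis, use identical statistical thresholds, and score both against the held-out runs. Expect very similar maps.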